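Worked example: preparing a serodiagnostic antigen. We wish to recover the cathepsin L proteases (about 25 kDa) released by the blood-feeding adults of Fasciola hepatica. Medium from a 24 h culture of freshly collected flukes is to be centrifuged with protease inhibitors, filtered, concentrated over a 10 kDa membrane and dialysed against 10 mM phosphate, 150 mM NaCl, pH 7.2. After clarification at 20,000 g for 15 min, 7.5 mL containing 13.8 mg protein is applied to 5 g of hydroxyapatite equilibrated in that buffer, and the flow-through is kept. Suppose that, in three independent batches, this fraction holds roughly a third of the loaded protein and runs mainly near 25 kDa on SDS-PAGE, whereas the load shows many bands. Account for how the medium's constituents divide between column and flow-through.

Let's start with what we measure. The gel reports stainable polypeptide by size, and we recover about 4.6 mg while roughly 9 mg stays behind. Without selective binding, the flow-through would resemble the load. At under 3 mg protein per gram, overloading is also unlikely.

Could we be missing heme from digested blood? Free heme would barely register on the gel, and its small carrier protein could run near the dye front. But heme's carboxylates can bind the mineral's calcium sites, especially when presented together in aggregates or protein complexes. Dialysis and clarification remove some too. We therefore expect brown pigment on the column and a pale flow-through with little absorbance near 400 nm.

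Could something else supply our band? Fluke glutathione transferases run nearby, but cathepsins dominate adult secretions and are much the likelier main component. An immunoblot would confirm their presence, whereas our inhibitors could mask activity.

So we have negative selection. Most other proteins, along with heme and its complexes, adsorb at calcium or phosphate sites. The cathepsins bind too weakly in competing phosphate and screening salt, and pass through as an enriched antigen with minor protein contaminants.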